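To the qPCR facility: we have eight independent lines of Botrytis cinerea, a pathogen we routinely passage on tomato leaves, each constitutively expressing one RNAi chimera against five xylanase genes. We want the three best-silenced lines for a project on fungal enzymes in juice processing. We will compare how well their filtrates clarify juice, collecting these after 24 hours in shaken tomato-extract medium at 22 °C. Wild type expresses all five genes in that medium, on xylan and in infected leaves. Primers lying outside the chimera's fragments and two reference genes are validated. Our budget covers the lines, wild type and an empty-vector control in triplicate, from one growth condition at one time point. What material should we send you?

The purpose is to choose three lines whose filtrates will be compared in juice, and those filtrates come from 24 hours in shaken tomato-extract medium at 22 °C. Eight lines and two controls in triplicate make thirty samples, so the single condition has to be the one that best represents that use.

Infected leaves are convenient because the fungus is already passaged there. However, they contain variable amounts of fungal RNA, and differences in lesion development could look like differences in silencing. Xylan would probably give strong induction, but knockdown need not be constant across expression levels. With very little target transcript, differences disappear into noise, while with a great deal, silencing could fall behind. The ranking on xylan might therefore differ from the one that matters. Wild type expresses all five genes in tomato extract, so I have no reason to seek a stronger inducer.

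Next I wonder about the time. Much earlier, there would be little mycelium, and residual sugars might hold the genes down. Much later, starvation could lower transcripts in every strain and compress the differences. Secreted enzyme also accumulates, so it lags behind the RNA, and a sample at harvest cannot capture the whole history. Still, the chimera is constitutive, and a 24-hour culture is young enough that I expect its ranking to reflect the period of production. I see nothing that justifies guessing at another hour.

The primers lie outside the chimera, so its transcript should not inflate the signal. The validated reference genes handle differences in RNA input, and the empty vector accounts for general effects of transformation.

Please send mycelium harvested at 24 hours from shaken tomato-extract cultures at 22 °C, with three independent flasks for each of the eight lines, wild type and the empty-vector control. Start all flasks with the same spore density, and filter and freeze the mycelium in liquid nitrogen immediately, keeping the filtrates for your juice comparison. I would then select the three lines with the most consistent knockdown across all five genes. I am confident this is the right material for that decision.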